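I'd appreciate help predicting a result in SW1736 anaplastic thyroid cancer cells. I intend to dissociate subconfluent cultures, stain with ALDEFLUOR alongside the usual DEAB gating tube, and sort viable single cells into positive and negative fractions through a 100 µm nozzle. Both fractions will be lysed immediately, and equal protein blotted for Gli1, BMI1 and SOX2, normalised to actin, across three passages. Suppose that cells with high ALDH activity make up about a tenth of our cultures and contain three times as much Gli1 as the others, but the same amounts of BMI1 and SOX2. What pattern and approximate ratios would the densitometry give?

Your ratios depend mainly on how cleanly the sort separates the two populations. Autofluorescence or nonspecific dye retention could put ordinary cells in the bright gate, but both also occur in the DEAB tube that sets the threshold. If roughly 0.1–1% of cells cross that gate without ALDH activity, against 10% true positives, your positive fraction will be about 90% pure or better. At 90% purity, a threefold difference becomes 2.8-fold, and half the fraction would have to be wrong to reduce it to twofold.

Protein loss during handling is also a small concern. Both fractions undergo the same staining and gentle sort, and immediate lysis leaves little opportunity for selective Gli1 turnover, particularly if you keep the stained cells cold in assay buffer.

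With bands in the linear range, expect actin-normalised positive-to-negative ratios of about 3 for Gli1, perhaps 2.5–3 in practice, and about 1 for both BMI1 and SOX2. The positives being a tenth of the culture affects how many cells you must sort, but does not dilute the ratio when you load equal protein.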